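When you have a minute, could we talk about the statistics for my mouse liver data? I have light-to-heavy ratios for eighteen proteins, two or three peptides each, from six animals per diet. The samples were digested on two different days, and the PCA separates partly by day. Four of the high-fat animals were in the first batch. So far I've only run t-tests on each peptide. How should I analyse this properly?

Fit one linear model per protein, with diet and digestion day as fixed effects and the mouse as the unit of replication. Assuming six samples per day, your split is four to two and two to four, so you can separate diet from day with little loss of precision. If all the controls were digested together, the comparison rests on that day's animals and is much weaker.

- Check the peak integrations and log2 transform the ratios. The heavy peptides don't correct for protein input or digestion efficiency, which may explain your day effect. Normalise to reference proteins if you have ones unaffected by diet, but avoid median normalisation on such a small, selected panel.
- Centre each peptide on its mean across animals, then average the peptides to get one value per protein per mouse. Plot them together first, since disagreement can reveal interference or missed cleavage. Don't replace missing values with zero.
- In R, fit lm(abundance ~ diet + day), which leaves nine residual degrees of freedom. You have too few animals to estimate an interaction usefully.
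- Apply Benjamini-Hochberg correction across the eighteen diet p-values, and report every fold change with its 95% confidence interval. The fold change is two raised to the diet coefficient.
- Plot individual animals by diet, coloured by day, and inspect the residuals. A convincing effect points the same way on both days and survives dropping any one mouse.

The same design in limma can gain some power by sharing variance information across proteins, while MSstats is convenient if you have Skyline output with missing values. Avoid running ComBat followed by t-tests, which overstates significance in unbalanced designs.

If a key result is borderline and you have lysate left, redigest all twelve together and randomise the injection order. Also check the housing: if diet was assigned by cage, cage is strictly the experimental unit and belongs in the model as a random effect, provided you have several per diet.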